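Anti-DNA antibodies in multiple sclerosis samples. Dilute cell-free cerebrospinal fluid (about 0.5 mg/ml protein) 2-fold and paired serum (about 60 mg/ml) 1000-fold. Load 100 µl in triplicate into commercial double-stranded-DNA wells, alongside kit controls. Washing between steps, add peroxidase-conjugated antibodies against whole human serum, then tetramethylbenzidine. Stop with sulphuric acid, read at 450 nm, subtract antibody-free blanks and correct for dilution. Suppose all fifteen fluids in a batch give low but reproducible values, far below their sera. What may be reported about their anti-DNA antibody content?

The meaning of the colour depends on what the conjugate recognizes. Antibodies against whole human serum detect albumin, transferrin, complement and other proteins as well as immunoglobulins. Any of these remaining in a well, whether attached to DNA, coating or plastic, can be counted as anti-DNA antibody.

The dilutions make this important. The fluid enters at about 0.25 mg/ml protein and the serum at 0.06 mg/ml, so each fluid well receives 25 µg, roughly four times as much as a serum well. Much of that is albumin. Blocking and washing remove the great majority, but a peroxidase assay can respond to roughly a nanogram or less, which is only 0.004% of the load. Retention on that scale is plausible and could account for an entire low signal. It would also be reproducible. Antibody-free blanks contain none of this human protein, and kit controls do not reproduce the fluid's composition, so neither measures this background.

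The comparison with serum offers little reassurance. Readings are multiplied by 2 for fluid and by 1000 for serum, so identical raw absorbances, even if entirely nonspecific, would produce a 500-fold difference. Genuine antibodies would also be expected at much lower concentrations in fluid, so the pattern fits either explanation.

The defensible report is that all fifteen fluids gave low, reproducible signals on DNA-coated wells with an anti-whole-serum conjugate. Anti-DNA antibodies may be present, but these values establish neither their presence nor their concentration, and should not be reported as fifteen positives. The assay should be repeated with an IgG-specific conjugate, matched wells lacking DNA, competition by soluble DNA and control fluids. Signal that is DNA-dependent, competed away and lost on IgG depletion could then be reported as anti-DNA IgG, preferably relative to total IgG in each fluid and its paired serum.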